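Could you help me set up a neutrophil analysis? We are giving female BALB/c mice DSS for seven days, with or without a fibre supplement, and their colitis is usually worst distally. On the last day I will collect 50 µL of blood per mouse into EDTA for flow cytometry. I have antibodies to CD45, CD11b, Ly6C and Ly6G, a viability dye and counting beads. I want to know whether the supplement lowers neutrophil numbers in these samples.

Ly6G becomes misleading when a sample contains distal colon epithelium, because those colonocytes express it themselves, even in healthy mice. Colon tissue therefore calls for an independent neutrophil marker and epithelial exclusion. Your samples are blood, so that source of signal is absent and the standard Ly6G gate is appropriate, wherever the colitis is worst.

1. Bleed all mice by the same route and at the same time of day, alternating between groups. Both stress and daily rhythms shift neutrophil numbers.
2. Mix each sample with the EDTA immediately, reject any that clot, and process the rest within a few hours.
3. Pipette an exact volume of blood and record it. Block Fc receptors, then stain with titrated antibodies in the dark.
4. Lyse the red cells and apply the viability dye according to the suppliers' instructions. Use a no-wash protocol if your dye allows it, since cells lost in washing lower the absolute count.
5. Add a known number of thoroughly mixed beads just before acquisition.
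6. Set compensation with single-stained controls, and check the Ly6G boundary with a fluorescence-minus-one tube.
7. Gate single, live, CD45-positive cells, and take those positive for CD11b and high for Ly6G as neutrophils. They should form a compact population with intermediate Ly6C and fairly high side scatter. Gate the beads separately.
8. Calculate neutrophils per µL as (neutrophil events ÷ bead events) × (beads added ÷ µL of blood stained).
9. Compare the groups using one value per mouse, accounting for cage because cage mates share their diet. Report the difference with a confidence interval.

Make the absolute concentration your main outcome, since the neutrophil percentage also moves when lymphocyte numbers change. The panel you already have is sufficient.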